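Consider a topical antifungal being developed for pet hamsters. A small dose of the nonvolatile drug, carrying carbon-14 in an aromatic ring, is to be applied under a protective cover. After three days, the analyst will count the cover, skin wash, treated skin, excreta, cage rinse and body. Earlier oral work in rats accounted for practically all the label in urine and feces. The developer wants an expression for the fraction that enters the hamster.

Every labelled atom must end up somewhere. In fractions of the dose,

1 = U + S + B + E + X,

where U is unabsorbed material, S is washed treated skin (reported separately), B is tissues, gut contents and carcass, E is excreta plus cage rinse, and X is exhaled label. Carbon must enter the animal before being exhaled, so absorption is

A = B + E + X.

The planned samples give only B + E, a lower bound with relative error X/A. Subtraction cannot establish X, because all other losses enter the same gap.

X depends on metabolism, so neither low volatility, ring labelling nor rat results make it zero. In dermally dosed mice, X/A can be roughly a quarter at low doses, exceeding what even oral mouse data suggest. That thinly supported figure cannot be transferred to hamsters.

X must therefore be measured. House each hamster in a sealed flow-through chamber, and draw the exhaust through two isopropanol and then two 1 N NaOH traps on ice. Change and count them at 4, 8, 12 and 24 hours, then daily.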